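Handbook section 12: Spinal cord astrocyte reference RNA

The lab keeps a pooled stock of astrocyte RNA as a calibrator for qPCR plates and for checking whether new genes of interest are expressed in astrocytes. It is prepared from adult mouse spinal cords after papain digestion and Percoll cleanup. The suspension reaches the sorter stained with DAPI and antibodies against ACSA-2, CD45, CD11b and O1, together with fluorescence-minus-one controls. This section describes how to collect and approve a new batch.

1. **Reserve some unsorted suspension.** You need the starting material to judge how well each unwanted transcript has been depleted.

2. **Select DAPI-negative singlets lacking CD45, CD11b and O1.** This removes myeloid cells, whose Fc receptors can capture antibody, and oligodendrocytes, which show weak ACSA-2 staining. It does not target vascular or neuronal material.

3. **Divide the ACSA-2 signal into bright and intermediate gates.** This choice has the greatest effect on the stock. The fluorescence-minus-one control only shows where background ends. In adult brain, the intermediate events above that line contribute both endothelial and neuronal RNA. Never skip this step on the grounds that few neurons survive digestion, because pieces of cells can retain RNA while having no nucleus for DAPI to label.

4. **Plot both gates on forward and side scatter.** The populations scatter differently in brain preparations, which helps locate the boundary when their fluorescence overlaps.

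5. **Validate the boundary in cord.** The rule rests on limited marker evidence from whole brain and may not transfer exactly. Compare a bright-only tube, a bright-plus-intermediate tube and the reserved suspension by qPCR for Aqp4, Snap25, Syt1, Pecam1 and Tie1. Move the boundary upward if neuronal or endothelial transcripts persist in the bright tube.

6. **Collect bright events alone, with the same criteria for every cord.** One broadly gated contribution can make a neuronal gene look astrocytic for as long as the pool is in use.

7. **Check each preparation before pooling.** Expect strong Aldh1l1, Slc1a2 and Aqp4, with very little neuronal or endothelial signal. Add Mog, Pdgfra and Pdgfrb to detect oligodendrocytes, their precursors and pericytes.

8. **Record the gate on the batch sheet.** Users should know that weakly stained astrocytes may be missing. For older, broadly gated batches, also record intermediate events divided by all collected events, and independently verify any gene whose signal rises with that fraction.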